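To learn whether a protein calms inflammation indirectly, immunologists treat blood cells with it and transfer their filtered medium to fresh cells. With alpha-1-antitrypsin, some commercial preparations work and others barely do, even at equal concentrations. The probable reason is a reactive sulfur group exposed by certain purification methods.

The difficulty extends well beyond immunology. Manufacturers make choices that a product's name and strength do not reveal, and experiments respond to those choices.

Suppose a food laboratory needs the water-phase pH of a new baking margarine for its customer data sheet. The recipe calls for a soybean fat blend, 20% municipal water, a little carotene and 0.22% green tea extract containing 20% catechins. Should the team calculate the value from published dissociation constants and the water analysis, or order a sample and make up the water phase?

The first route assumes that knowing the active ingredient means knowing the product. Catechin content, like antitrypsin concentration, can be perfectly accurate while leaving out the deciding property. Here the gap is four fifths of the powder, so examining the active molecule more closely, as an immunologist might, would not close it. Any acid in that portion faces only a little bicarbonate, and the data sheet could describe an acidic margarine as nearly neutral.

In fact, the calculation can be two or more units too high. Catechins point to pH 6 to 7, whereas a commercial extract can give about 4.3. It may be acidified to keep the catechins stable, although evidence is limited to one brand.

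The team should order the sample, dissolve it at 11 g/L in its process water and measure. Before printing a value, it should melt the finished margarine at 80 °C and test the cooled water alongside that from an extract-free batch.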